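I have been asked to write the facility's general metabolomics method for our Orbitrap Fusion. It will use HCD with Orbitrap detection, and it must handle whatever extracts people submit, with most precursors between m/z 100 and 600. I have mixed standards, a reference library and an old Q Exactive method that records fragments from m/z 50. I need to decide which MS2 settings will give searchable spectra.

A quick copy of the old method could give convincing matches for small metabolites while shortchanging everything above about m/z 250. On the Fusion, useful fragment detection extends to only about five times the first mass, well short of the familiar fifteenfold rule. I could easily mistake the missing heavy ions for excessive fragmentation.

I will therefore begin at 85, which should serve fragments up to around 425. That sacrifices the amino acid ions at 70, 72 and 84, so precursors under 250 get an additional scan from 50. If I need a much heavier fragment, I will test its m/z divided by five as the start.

The evidence is limited and labs disagree, so my standards must decide. I will measure light, medium and heavy ones from 50, 70, 85 and 100 with energy and filling fixed, then take the lowest start that preserves the absolute intensities of the heavy ions I need. Collision energy comes afterward. Finally, I will compare spectra with references over their shared range, judging the heavy compounds separately.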